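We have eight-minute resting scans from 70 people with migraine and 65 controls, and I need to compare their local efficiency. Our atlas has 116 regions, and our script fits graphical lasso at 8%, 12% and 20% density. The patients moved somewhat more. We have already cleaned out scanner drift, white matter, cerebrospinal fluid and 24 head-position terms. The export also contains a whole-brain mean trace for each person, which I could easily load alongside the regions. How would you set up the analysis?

Regress that mean trace out of all 116 regions before you fit any network. For each person and region, estimate an intercept a and slope b against the trace g by least squares, then give your script x − a − b·g.

Loading the trace alongside the regions would probably leave local efficiency just as tied to movement as omitting it. Prior regression loosens that tie, possibly because it is not subject to the lasso penalty. All three of your densities fall in the vulnerable range of about 5–25%, so restlessness could pass for migraine.

Extend the grid to cover 2–50%, matching densities through each person's penalty. Expect little motion sensitivity toward the dense end. Run everything without global regression too, as it can warp patient–control differences.

This advice has had little testing beyond young adults. Check it by calculating the correlation between efficiency and mean framewise displacement at every density, then resampling people to get a paired interval for the difference between pipelines.

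Finally, fit local efficiency ~ diagnosis + mean displacement + mean connectivity, using average pairwise correlation for connectivity. Because your patients move more, adjustment may also remove some real disease effect.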